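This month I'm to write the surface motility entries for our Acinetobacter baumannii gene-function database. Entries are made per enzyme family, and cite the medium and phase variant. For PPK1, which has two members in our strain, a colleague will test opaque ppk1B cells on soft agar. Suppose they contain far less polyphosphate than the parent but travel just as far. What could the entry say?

The evidence would concern a gene, while the label would cover a family. Lower product makes that leap feel safe, because it proves that the mutation did something. Yet a surviving relative can add little to the measured pool and still be required for the behaviour.

In this case the survivor is PPK1A. Writing "PPK1: no role in motility" could record a false negative, and people searching our database for inhibitor targets would skip the family.

Indeed, disrupting PPK1A can reduce surface motility and biofilm with no significant polyphosphate loss, whereas disrupting PPK1B depletes the polymer and spares both. Why is unknown. That evidence comes from one strain, and other labs' findings are mixed, so I can't enter it for ours without checking.

The entry could say only: "PPK1B contributes to bulk polyphosphate and is dispensable for motility under these conditions; PPK1A untested." I'll ask for a ppk1A mutant on the same plates, also opaque and matched for passage, with polyphosphate measured separately. Any defect will need complementation or a second allele. If it moves normally, I'll request the double mutant, and leave the family's entry open until that has been tested.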